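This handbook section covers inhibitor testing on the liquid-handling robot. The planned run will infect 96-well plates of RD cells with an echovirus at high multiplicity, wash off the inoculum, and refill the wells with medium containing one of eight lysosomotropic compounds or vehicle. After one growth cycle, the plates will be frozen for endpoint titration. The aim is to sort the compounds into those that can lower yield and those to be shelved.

Every compound in this program enters at the refill, so every negative will describe a single schedule. That matters because, with enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride leaves yield normal when present from the end of adsorption but sharply lowers titer when first added at three hours. Whether echovirus and these compounds behave similarly is not established, so check before shelving any.

1. Locate the middle of the exponential rise on a single-cycle curve in RD cells. An arbitrary late time can miss the effect.

2. Program parallel wells to receive the same dose either at the refill or at that midpoint, and leave it on. Duplicating the original plate would reveal nothing about timing.

3. Give each schedule vehicle wells with identical medium changes, so that handling is not mistaken for inhibition.

4. Freeze everything together, and compare each titer with its own control. A larger drop after the later dispense shows that schedule matters.

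5. Keep compounds that lower yield on either schedule, and shelve the others as negative at the dose and times tested.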